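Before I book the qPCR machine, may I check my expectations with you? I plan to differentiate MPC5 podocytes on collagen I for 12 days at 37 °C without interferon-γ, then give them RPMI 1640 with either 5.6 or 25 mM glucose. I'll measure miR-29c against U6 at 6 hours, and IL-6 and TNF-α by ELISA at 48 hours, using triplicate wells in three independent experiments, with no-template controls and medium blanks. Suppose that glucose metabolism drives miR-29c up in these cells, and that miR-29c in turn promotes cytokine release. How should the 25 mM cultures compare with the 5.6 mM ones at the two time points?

MPC5 cells stop proliferating and mature once they are at 37 °C without interferon-γ, so by day 12 you should have differentiated podocytes that take up and metabolise more glucose when offered more. A microRNA can rise within hours, whereas its effects take longer, because target proteins must decline and secreted cytokines must accumulate. Sampling at 6 and 48 hours fits that order.

The extra glucose also adds osmoles, so could that change the comparison? The difference is 19.4 mM, or about 19 mOsm/kg on a background of roughly 280, which is around 7%. That is mild beside the extra 100 mOsm/kg or more generally used to impose hypertonic stress, and cells readily adjust their volume to a step this small. To overturn your prediction, it would have to suppress miR-29c or cytokine release enough to cancel the metabolic effect that you are supposing. That is unlikely, and any slight stress response would tend to push the cytokines upward too.

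So, on your assumptions, the 25 mM cultures should have more miR-29c relative to U6 at 6 hours, seen as a lower ΔCt (miR-29c minus U6) and a fold change above one. At 48 hours, their medium should contain more IL-6 and TNF-α than that of the 5.6 mM cultures. The mechanism gives you the direction, and your three experiments will supply the size. Go ahead and book the machine.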